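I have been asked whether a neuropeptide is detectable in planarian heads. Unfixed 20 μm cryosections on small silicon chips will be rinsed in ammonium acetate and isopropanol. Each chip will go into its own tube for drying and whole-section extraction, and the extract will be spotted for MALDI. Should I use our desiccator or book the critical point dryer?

A delicate, wet material is about to lose its liquid, which gives me pause. Evaporation from fine pores strains their walls, and this probably explains why rinsed planarian sections crack. In imaging, that scrambles the anatomy, and supercritical drying is worth the trouble.

But cracks can only mislead me if position matters or pieces go missing. Here I am dissolving away all positional information anyway, and any flake stays in the tube where it will be extracted. The sections may well crack, and the extract will contain the same peptides.

I will use the desiccator, extract each section in its tube, and spot the extracts with matrix as usual.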